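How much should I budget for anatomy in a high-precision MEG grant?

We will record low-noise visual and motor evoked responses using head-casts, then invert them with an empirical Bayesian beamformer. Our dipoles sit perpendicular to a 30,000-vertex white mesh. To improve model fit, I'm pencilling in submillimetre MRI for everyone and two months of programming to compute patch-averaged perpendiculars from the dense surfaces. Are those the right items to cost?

For data like yours, refining white-surface normals barely changes fit, whereas orienting dipoles along white-to-pial link vectors improves it in almost every person. An ordinary 1 mm T1 supplies everything those links require.

Your programmer should thin the pial mesh to about 30,000 vertices, then keep identical vertices and triangles in the corresponding white mesh so that the pairs survive. Each source sits at white position w, pointing toward its pial match p along (p − w)/‖p − w‖.

Drop both pencilled items, and budget for standard T1 scans, paired decimation and new lead fields.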